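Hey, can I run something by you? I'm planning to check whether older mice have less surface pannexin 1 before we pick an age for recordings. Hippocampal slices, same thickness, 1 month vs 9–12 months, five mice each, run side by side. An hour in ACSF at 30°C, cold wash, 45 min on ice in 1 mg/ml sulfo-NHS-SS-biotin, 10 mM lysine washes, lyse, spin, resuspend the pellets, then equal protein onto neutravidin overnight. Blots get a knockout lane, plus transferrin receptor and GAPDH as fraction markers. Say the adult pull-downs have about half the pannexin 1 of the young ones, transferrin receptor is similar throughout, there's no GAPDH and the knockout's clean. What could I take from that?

Let's ask what it would take to produce that twofold drop artificially. We would need adult slices to label about half as well as young ones. Our reagent is about 1.6 mM, or 1,600 nmol per ml, against very roughly 10 nmol of exposed amines per slice, so it shouldn't run out. Diffusion through 150–200 µm to the slice centre takes roughly five to fifteen minutes in the cold, compared with 45 minutes of labelling and hydrolysis over hours. Reaction along the way and tighter adult tissue could leave the core less labelled, but that should also lower transferrin receptor. To hide a twofold loss, the receptor would need a coincidental compensating rise with age.

Next we can check the beads. A few hundred micrograms of input might contain roughly 10–30 µg of labelled protein, against a capacity of hundreds of micrograms for a typical resin aliquot. Free reagent could compete, but the lysine is in sixfold excess for quenching and repeated washes remove most of the product. Again, similar receptor recovery argues against an age bias.

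Then we have the pellets. After detergent-free lysis and a sufficiently hard spin, they contain the membranes we want. After detergent extraction, most of those proteins would be in the supernatant. Transferrin receptor is easily solubilised, so a healthy band suggests we kept the right fraction.

We can reasonably conclude that adult hippocampal slices have about half as much surface pannexin 1 per unit of input protein. The knockout supports band identity, and absent GAPDH, provided it shows in the input, argues against intracellular labelling. Blotting the inputs for pannexin 1 will distinguish lower expression from a smaller share reaching the surface. For recordings, one month is the age with more surface protein, although the blot pools neurons and glia and doesn't promise twice the current.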